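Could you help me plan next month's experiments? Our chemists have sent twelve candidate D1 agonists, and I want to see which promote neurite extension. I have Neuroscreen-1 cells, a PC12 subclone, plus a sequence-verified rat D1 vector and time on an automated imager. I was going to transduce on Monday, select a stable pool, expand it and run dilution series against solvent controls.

Have haloperidol ready for Monday and reserpine ready for the assay. PC12-derived cells make dopamine, so giving them D1 apparently lets them drive their own neurite growth. A selected pool will keep doing it, and good candidates could disappear against your solvent controls.

**While building the pool.** Include 10 µM haloperidol from transduction through every passage. That is enough to block D1 despite its D2 preference. Grow on collagen I in RPMI with glutamine, 10% horse serum and 5% fetal bovine serum.

**Before using your compounds.** Run a small pilot varying the washes and any reserpine pretreatment. Choose conditions that leave healthy cells with few neurites and a strong agonist response. Measure how far untreated D1 cells outgrow the parental line, then check that 10 µM reserpine and 10 µM SCH-23390 each reduce that gap. If reserpine fails while the antagonist succeeds, dopamine may remain or the receptor may be constitutively active.

**On plating day.** Leave the haloperidol in.

**The next morning.** Rinse it away thoroughly, or your curves will shift toward higher concentrations. Switch to 10 µM reserpine, which runs down vesicular dopamine, and add candidates or solvent. Reserpine must stay in both throughout, because the unblocked cells would otherwise start sprouting again. Use 10 µM SKF81297 under reserpine as your positive control. It should bring neurites back within two days.

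**At 48–72 hours after dosing.** Image and calculate length per cell. Score each candidate as its value under reserpine minus the solvent value under reserpine. Confirm that 10 µM U0126 inhibits the restored growth while 30 µM H89 does not, as expected for dependence on MEK rather than PKA.

Treat any potency order as provisional. The method comes from one engineered line at single concentrations, without dopamine measurements in the medium, and it hasn't been validated for ranking.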